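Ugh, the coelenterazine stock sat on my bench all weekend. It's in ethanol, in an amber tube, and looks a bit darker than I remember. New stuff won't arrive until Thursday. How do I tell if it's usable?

It may well be usable, though darkening suggests some oxidation. A quick test will tell you.

1. Check for evaporation or precipitate, since concentration also darkens it.
2. Dilute to your usual concentration, typically 5 µM, and read triplicates with luciferase-expressing cells and with buffer alone.
3. Compare against a frozen or borrowed aliquot, or recent raw counts at the same settings.

If you have at least half the usual signal, normal background and a normal positive control, I'd use it for ratiometric BRET or pilot work. If it's weaker, try doubling the concentration, keeping ethanol around 1% or less. Save experiments that compare absolute luminescence across days for Thursday, and store the new stock in small, dark aliquots at −80 °C.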